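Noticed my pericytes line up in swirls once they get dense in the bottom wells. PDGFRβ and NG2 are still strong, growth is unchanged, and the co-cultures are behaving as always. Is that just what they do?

Yes, that's normal. Pericytes are elongated cells that align with their neighbours as they run out of room, so dense cultures form streams and swirls, much as fibroblasts and smooth muscle cells do. With strong PDGFRβ and NG2, unchanged growth and co-cultures behaving as usual, there's no reason to change anything.

The one practical catch is that very dense sheets can eventually contract and peel from the edge of the well. Add medium gently down the wall, and if you ever see lifting before an experiment ends, seed a little lighter next time.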